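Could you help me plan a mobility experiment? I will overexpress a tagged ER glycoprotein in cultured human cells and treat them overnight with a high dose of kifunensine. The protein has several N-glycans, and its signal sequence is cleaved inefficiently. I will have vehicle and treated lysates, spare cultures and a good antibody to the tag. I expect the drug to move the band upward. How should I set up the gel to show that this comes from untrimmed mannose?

Build the experiment around a PNGase F digest, because mobility alone does not identify a modification. Long, high-dose kifunensine treatment can produce a shift that outlasts N-glycan removal. That is known for overexpressed, tagged EDEM1 in a human 293 line. Mannose is still the first expectation for other proteins, but yours is similar enough to need the check.

1. Divide each lysate in two and denature according to the enzyme manufacturer's instructions.
2. Digest one portion of each with PNGase F, and incubate the other without enzyme.
3. Load one gel in this order: undigested vehicle, digested vehicle, digested treated, undigested treated. Match the amount of target protein, especially in the middle lanes.
4. Compare that middle pair, which decides the question. If the bands align, N-glycans account for the shift and you are finished.
5. If they differ, repeat with extra enzyme or time.

The cause of a lasting gap is unsettled. Delayed signal cleavage is one candidate, and a modification resistant to PNGase F is another.

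If the distinction matters, test for the membrane anchoring that an uncleaved signal sequence could provide. Prepare microsomes from both vehicle and treated cells, since the anchored form can predominate without the drug. Hold them in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice. Spin over a 0.3 M sucrose cushion at 52,000 rpm for 15 minutes in an S55A2 rotor. Blot supernatant and pellet, with calreticulin as the soluble marker and calnexin as the membrane marker. Check detergent solubility separately, since aggregates can pellet too. Extraction cannot identify the N-terminus, so try N-terminal mass spectrometry first for that.

For any gap that survives complete digestion, report a contributor beyond N-glycan mannose, and name the signal sequence only on direct evidence.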